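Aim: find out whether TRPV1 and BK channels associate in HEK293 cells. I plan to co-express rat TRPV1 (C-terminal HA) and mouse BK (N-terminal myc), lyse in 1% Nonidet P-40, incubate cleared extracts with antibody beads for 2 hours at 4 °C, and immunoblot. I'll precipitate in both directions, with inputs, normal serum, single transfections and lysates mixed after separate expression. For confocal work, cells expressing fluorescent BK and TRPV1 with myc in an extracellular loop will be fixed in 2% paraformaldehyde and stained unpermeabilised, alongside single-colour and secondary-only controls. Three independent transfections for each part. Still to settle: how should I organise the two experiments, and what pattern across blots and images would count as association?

If I imagine a false positive with clean controls, I arrive at two overexpressed channels sharing an aggregate or an incompletely dissolved membrane fragment. Mixed lysates would miss this because it requires co-expression. With 1% Nonidet P-40 and good clearing, I doubt it would dominate, and a harder spin plus a blot for transferrin receptor would check for carry-over.

Could the tags mislead me? Short terminal epitopes are unlikely to create binding. The loop insertion is more likely to affect gating, but I'm measuring association, and surface staining itself shows delivery. Since BK's N terminus is extracellular, I'd just confirm that the fluorescent construct carries no myc.

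I'd therefore run both experiments in parallel as planned, blotting inputs, precipitates and controls together, and imaging channels sequentially at fixed settings. I'd count it as association if anti-HA recovers BK and anti-myc recovers TRPV1 after co-expression, with little or no partner in serum, single-transfection or mixed-lysate lanes despite comparable inputs. Surface TRPV1 should overlap peripheral BK, while internal BK stays unstained. The blots would support a shared complex in these cells, and the images a shared surface location, without establishing direct contact.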